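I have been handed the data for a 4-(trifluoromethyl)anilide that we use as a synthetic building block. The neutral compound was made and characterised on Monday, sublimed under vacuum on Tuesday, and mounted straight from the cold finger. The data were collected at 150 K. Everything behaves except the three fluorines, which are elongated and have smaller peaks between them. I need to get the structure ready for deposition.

Density like this usually arises because CF₃ turns easily about its bond to the ring, and diffraction averages the orientations. I would question the group's identity if a basic salt had spent weeks in aqueous ethanol, where CF₃ para to NH can become COOH. This fresh, neutral solid was sublimed, so it had no such exposure.

I will therefore refine two orientations with occupancies summing to one, restrain the C–F and F···F distances to be similar, and apply mild displacement restraints. If the map is flat and the ellipsoids are sensible, I can deposit it.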